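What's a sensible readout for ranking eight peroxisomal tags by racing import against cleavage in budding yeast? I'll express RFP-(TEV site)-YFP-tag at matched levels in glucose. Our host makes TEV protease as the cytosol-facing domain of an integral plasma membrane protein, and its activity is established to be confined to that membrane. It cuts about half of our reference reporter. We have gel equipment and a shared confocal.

Best answer: Any race scored by cutting depends on the cutting ending once cargo is delivered. With soluble, untargeted TEV that is doubtful, because peroxisomes take up bound partners and the protease probably comes in attached to the reporter. Very different tags can then blot alike, and you would have to image where the freed RFP lies.

For that to happen, the protease must be free to make the trip. Yours is fixed in the plasma membrane, with its activity known to stay there, so imported reporter is out of reach.

Ordinary whole-cell blots will do. Harvest at the same density, lyse under denaturing conditions, probe for YFP, and divide cleaved signal by total signal. The tag with the smallest cleaved fraction is your fastest.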